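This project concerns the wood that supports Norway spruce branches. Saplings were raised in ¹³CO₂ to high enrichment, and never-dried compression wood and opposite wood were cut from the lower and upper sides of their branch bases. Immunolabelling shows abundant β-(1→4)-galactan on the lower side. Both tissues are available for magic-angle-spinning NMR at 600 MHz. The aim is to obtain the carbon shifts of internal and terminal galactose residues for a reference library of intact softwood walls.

Compression-wood galactan is relatively immobile and disordered even when never dried, so mobility selection and INADEQUATE resolve it poorly. Because the evidence is limited to pine, we will first compare cross-polarisation spectra with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan lines favoured at 2 s would justify direct-polarisation INADEQUATE.

Otherwise, both tissues will undergo identical cross-polarisation proton-driven spin diffusion experiments with 30 ms mixing. At 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4), we will calculate compression slice − k × opposite slice, initially matching cellulose at 89 ppm. We will assign only peaks that stay put as k varies, without quantifying them.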